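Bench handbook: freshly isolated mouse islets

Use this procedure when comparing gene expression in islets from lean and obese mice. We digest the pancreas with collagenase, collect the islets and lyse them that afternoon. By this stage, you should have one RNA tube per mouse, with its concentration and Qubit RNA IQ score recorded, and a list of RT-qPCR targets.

1. Treat fresh isolates as degraded until tested, because acinar carryover brings RNase. In neonatal pig islets, expect an RNA integrity number (RIN) near 2 to 3 through culture day 1.
2. Determine RIN electrophoretically, since IQ may approve fragmented RNA that amplifies late or never.
3. Discard samples below 5 and seek matching groups at 7 or more, because uneven damage imitates expression changes.
4. Allow IQ alone only once it agrees with RIN and reference Ct from intact through badly damaged mouse RNA. The evidence against it is scant and comes from pigs.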